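A mouse lacking alpha-synuclein can keep more nerve fibres after spinal injury than a normal mouse, yet walk worse, probably because its surviving circuits receive too little dopamine. Its walking score hides the protection of its tissue.

Similarly, maturing leukaemia cells given an inhibitor of lipid attachment to proteins switch on the right genes but lack the expected surface markers, probably because delivery fails. Both interventions seem to disable the means of showing success.

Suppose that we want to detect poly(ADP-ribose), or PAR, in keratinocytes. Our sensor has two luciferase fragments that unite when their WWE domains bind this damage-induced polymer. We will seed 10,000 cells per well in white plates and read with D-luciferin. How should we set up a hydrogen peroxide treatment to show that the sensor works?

Here too, the treatment reaches the machinery that reports its effect. PAR corresponds to the spared fibres or active genes, and light to walking or surface markers. Impaired luciferase could lead us to discard a good construct.

In osteosarcoma cells, this sensor's 30-minute response rises from about 12.5 to 50 µM peroxide and is suppressed beyond that, possibly by oxidation. The customary hundreds of micromolar can make it look dead. Keratinocytes may have a different ceiling, so test twofold steps from 3 to 200 µM for 30 minutes. Treat a matched line carrying the nonbinding WWE mutation R163A alongside, and choose a dose where the sensor is still climbing and the mutant stays flat.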